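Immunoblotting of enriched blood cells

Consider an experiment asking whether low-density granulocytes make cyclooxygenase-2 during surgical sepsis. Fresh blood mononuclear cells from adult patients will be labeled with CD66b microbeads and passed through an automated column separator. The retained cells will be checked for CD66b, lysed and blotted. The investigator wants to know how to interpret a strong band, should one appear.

Customarily, high CD66b purity justifies assigning the band to granulocytes, but that figure can include other cells. EasySep CD66b selection of fresh mononuclear cells from adults with surgical sepsis captures CD66b-low CD14⁺ monocytic cells too. If columns behave likewise, the band could be partly monocytic.

Stain the retained cells for CD14 and CD66b, and count both populations among live singlets, keeping monocytes inside the scatter gate. When monocytic cells are too scarce to affect the blot, proceed. Otherwise, report both proportions and attribute the band to the mixture.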